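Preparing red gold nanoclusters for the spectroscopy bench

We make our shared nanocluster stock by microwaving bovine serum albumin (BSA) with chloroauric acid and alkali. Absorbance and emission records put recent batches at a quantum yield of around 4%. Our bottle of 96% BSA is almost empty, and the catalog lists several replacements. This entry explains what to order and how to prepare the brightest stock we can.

1. Order BSA of at least 98% purity. This makes the largest difference, possibly because other proteins compete for gold.

2. Choose a grade that has not been defatted if you will use it unmodified. Defatted BSA seems attractive because it unfolds readily, but heat and alkali unfold both forms similarly, and removing fatty acids costs a little brightness.

3. For maximum yield, use pure defatted BSA with six equivalents of palmitic acid, which raises its yield by about a quarter. Calculate the mass as 6 × BSA mass × 256/66,400. For 40 mg, add 62 µL of a 15 mg/mL ethanol stock. Addition works before or immediately after synthesis.

4. Mix 1 mL of 40 mg/mL BSA with 1 mL of 10 mM chloroauric acid for 90 seconds. Add 0.2 mL of 1 M NaOH and stir for another 90 seconds. Microwave at 150 W for 10 seconds, then allow 20 minutes for clusters to develop.

5. Confirm the dose for each lot, since the evidence covers only one supplier, recipe and fatty acid. Give portions of a fresh, unsupplemented batch 0, 1, 2 and 6 equivalents, equalizing ethanol to rule out solvent effects. Larger doses and additions to ordinary BSA have no established benefit.

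6. Compare portions of the same age, because brightness drifts. Undialyzed stock at 4 °C peaks near day four and fades by half in about a month, or faster with defatted or less pure protein.

7. Excite dilute samples at 280 nm and integrate the band near 650 nm, leaving out the protein's own emission. Use QY = QYr × (I/Ir) × (Ar/A) × (n/nr)². Here I is integrated emission, A is absorbance, n is refractive index, and r marks the reference, such as tryptophan at 0.12.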